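Detection may need only a remnant, and remnants can survive rough handling. That connects today's two readings.

Ubiquitin joined to a protein through cysteine is supposedly too fragile for routine mass spectrometry. But with abundant material and no reducing agent, its telltale stub can survive boiling, electrophoresis and digestion, and identification needs only some to remain.

Similarly, biotin-tagged tissue sections get discarded after a colour stain, because the stain's avidin should block later capture of the tag. With Deep Space Black staining, hot detergent extraction still yields ordinary protein profiles, probably by unfolding avidin while the tag stays attached.

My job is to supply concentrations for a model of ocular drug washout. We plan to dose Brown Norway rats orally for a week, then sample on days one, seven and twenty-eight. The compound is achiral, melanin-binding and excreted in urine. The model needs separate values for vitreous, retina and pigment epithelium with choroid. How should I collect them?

I need to divide soft, adherent layers, and my instinct forbids firming them lest the analyte vanish. Such untested vetoes tend to underrate what survives. The drug is my stub or tag, and formalin my supposedly ruinous step. If I dissect fresh, drug-laden pigment will follow the retina, and I could mistake its slow release for persistent retinal exposure.

My drug has no covalent tether, so retention can't be deduced from those readings. It is simply an unexplained, thinly documented property of pigmented rat eyes that brief fixation improves separation while costing little drug.

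I'll draw about 6 µL of vitreous before enucleation, fix each globe in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, then lift off the retina. Beforehand, I'll compare undivided posterior tissue from fixed and fresh partner eyes. They should roughly agree, although that won't exclude movement between layers.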